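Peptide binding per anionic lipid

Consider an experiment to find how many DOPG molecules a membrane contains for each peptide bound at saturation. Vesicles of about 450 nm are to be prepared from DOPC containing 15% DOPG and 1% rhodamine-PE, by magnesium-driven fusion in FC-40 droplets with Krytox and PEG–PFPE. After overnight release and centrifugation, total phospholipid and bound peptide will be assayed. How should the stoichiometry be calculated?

The calculation needs the DOPG fraction of the finished membrane. Multiplying total phospholipid by 0.15 fails because this preparation recovers DOPC and the dye only about a third as efficiently as DOPG. The resulting stoichiometry would be more than twofold too low, however good the binding curve.

Analyze the original mixture and the collected vesicles by LC-MS/MS, including EquiSPLASH internal standards at 0.05 μg/mL per lipid. For each lipid, divide the collected standardized signal by the original, then normalize to DOPG to obtain r. The dye estimate is coarser for want of a matched standard. From starting fractions xᵢ, the finished fractions are xᵢrᵢ/Σ(xⱼrⱼ).

Where the experiment demands particular fractions tᵢ, the first adjustment to try is xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ), which suggests about 5.5% DOPG for a 15% target. Prepare this as a pilot under the same conditions and check composition, diameter and particle number, as retention and fusion may change with the recipe.

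Finally, multiply total phospholipid by that batch's measured DOPG fraction and divide by the amount of peptide bound.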